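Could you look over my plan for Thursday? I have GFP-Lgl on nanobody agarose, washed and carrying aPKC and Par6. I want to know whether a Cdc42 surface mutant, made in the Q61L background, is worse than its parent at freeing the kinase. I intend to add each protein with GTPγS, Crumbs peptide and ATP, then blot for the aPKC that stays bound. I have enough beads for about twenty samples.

You could wrongly conclude that the mutant works normally. Washed complexes behave as mostly nucleotide-free, so ATP alone frees most aPKC within minutes, skipping the slow ADP departure that Cdc42 and Crumbs appear to accelerate.

First incubate the beads with 10 µM ADP in buffer containing 10 mM MgCl2. At 16 °C, add regulators, then immediately 100 µM ATP. Sample over 15 minutes and compare initial release rates against ATP alone. Because the empty pocket is inferred, check that loading suppresses release by ATP alone and that parental Cdc42 plus peptide restores it.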